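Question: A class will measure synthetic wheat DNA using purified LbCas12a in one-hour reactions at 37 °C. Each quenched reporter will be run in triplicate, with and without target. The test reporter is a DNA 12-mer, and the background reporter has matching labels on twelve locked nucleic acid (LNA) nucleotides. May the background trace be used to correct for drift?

Model answer: The correction treats a modified substrate as inert. That fails when some reactivity survives and product accumulates. Activated LbCas12a can cut fully 2′-O-methyl or phosphorothioate reporters, and partial LNA only slows or steers cleavage, so subtracting those traces can remove real signal.

The error needs a cleavable strand, however. This short reporter is LNA at every position, which protects against purified LbCas12a for well over an hour. Although laboratories' results with modified reporters are mixed, checking takes only a glance at the planned wells with and without target, which should agree.

The class can proceed as usual. Average the triplicates, express each trace as its change from the first reading, and subtract the background change from the test change at each time.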